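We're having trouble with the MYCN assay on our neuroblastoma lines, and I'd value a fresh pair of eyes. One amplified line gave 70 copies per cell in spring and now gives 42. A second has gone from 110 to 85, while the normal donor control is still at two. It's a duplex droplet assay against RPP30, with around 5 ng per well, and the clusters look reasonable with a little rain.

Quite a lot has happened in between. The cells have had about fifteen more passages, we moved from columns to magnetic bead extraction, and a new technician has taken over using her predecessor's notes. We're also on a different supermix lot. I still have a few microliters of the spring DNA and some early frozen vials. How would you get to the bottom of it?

My first suspect is linked MYCN copies sharing droplets. Beads often yield longer DNA than columns, and a digestion step may have been lost in the handover. Real drift is also plausible, especially with extrachromosomal MYCN.

Run spring and current DNA together, with and without predigestion, using an enzyme that spares both amplicons. Use about 2 ng in triplicate, since 5 ng approaches MYCN saturation.

- If digestion restores the current DNA's value, it is linkage, so always predigest.
- If digested spring DNA also reads low, check thresholds and the supermix lot.
- If the gap persists, thaw an early vial and extract both passages identically. A remaining difference means drift, so limit passaging, while agreement implicates extraction.

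Walk through the protocol with your technician too. If the enzyme goes straight into the supermix, ask whether a 37 °C incubation was dropped, since cutting at room temperature can be poor, depending on the enzyme and mix. The normal donor cannot reveal failed digestion, so keep an amplified control.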